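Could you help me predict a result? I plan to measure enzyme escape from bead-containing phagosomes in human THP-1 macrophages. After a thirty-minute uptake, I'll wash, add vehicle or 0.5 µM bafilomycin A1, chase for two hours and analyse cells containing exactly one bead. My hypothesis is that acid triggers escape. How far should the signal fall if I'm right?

Most people would worry about the drug changing uptake, but comparing cells with equal bead loads covers that, so add it before the beads, or phagosomes may acidify and trigger escape during the thirty-minute uptake.

I'd look instead at the expectation that hindering something amounts to removing it. A handicapped system often keeps some function, and favourable conditions can turn that into a large output. Enzymologists meet this when they remove one anchor of an iron-sulfur cluster and still get substantial activity, probably because rebuilding with excess ingredients fills the damaged site. A real anchor then looks unnecessary.

Your handicapped component is the proton pump. If it still lowers pH slightly, and escape needs only that, your signal might hardly fall, and you would discard a correct hypothesis.

In mouse dendritic cells, your dose can leave residual acidification and allow escape that ammonium chloride abolishes. The causal link is only probable, and other groups' results are mixed, so I can't give you a number for THP-1 cells. Find out by following pHrodo beads and calculating (drug signal − starting signal)/(vehicle signal − starting signal), which estimates the remaining response, though not the pH. Also measure escape with ammonium chloride, titrated until that response just disappears. Until then, take an unchanged result to mean at most that strong acidification is unnecessary.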